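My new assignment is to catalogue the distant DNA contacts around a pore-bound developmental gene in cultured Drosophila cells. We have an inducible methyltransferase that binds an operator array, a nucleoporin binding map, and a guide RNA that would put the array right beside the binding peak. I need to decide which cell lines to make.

One line could mislead me. In budding yeast, arrays within roughly 3 kb of a pore attachment yield at least several-fold fewer distant contacts than arrays 6–9 kb off, while local counts look fine. That isn't established in flies, so I'll try both placements at this anchor, matching induction, sequencing depth and no-array controls. A repeatable gain in distant contacts from the offset line, with similar local counts, would show that placement matters here. If I see that, I'll build the catalogue from the offset line and attribute it to the insertion site instead of the gene.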